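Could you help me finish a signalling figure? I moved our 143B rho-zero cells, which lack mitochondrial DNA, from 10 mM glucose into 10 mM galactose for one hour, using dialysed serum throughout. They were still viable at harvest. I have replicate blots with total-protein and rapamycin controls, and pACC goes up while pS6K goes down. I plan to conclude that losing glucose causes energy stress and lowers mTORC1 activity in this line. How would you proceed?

Bands like these arise when ATP supply falters and AMPK phosphorylates ACC and inhibits mTORC1. Galactose can hide that response in cells that compensate through respiration, as LPS-activated dendritic cells do, and then glucose must be lowered without a substitute. Your cells lack mitochondrial DNA, so that compensation is unavailable, and your pACC agrees.

Proceed as planned. Divide each phosphorylated signal by its total protein, compare media within each replicate, and show rapamycin and viability alongside. Report energy stress and reduced mTORC1 activity one hour after the switch.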